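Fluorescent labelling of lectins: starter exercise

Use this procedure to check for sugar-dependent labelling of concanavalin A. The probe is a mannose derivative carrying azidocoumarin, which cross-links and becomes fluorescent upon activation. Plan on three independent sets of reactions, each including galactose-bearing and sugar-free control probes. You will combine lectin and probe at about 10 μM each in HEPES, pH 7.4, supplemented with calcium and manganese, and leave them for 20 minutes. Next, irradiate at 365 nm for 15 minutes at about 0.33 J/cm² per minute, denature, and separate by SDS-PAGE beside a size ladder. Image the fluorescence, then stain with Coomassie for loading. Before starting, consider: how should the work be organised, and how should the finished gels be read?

It helps to follow a probe molecule through the procedure. During the 20-minute wait, it repeatedly enters and leaves concanavalin A's sugar site, which calcium and manganese keep in binding form. With a dissociation constant of roughly tens to a hundred micromolar, only about a tenth to a third of sites are occupied. That limits yield, but a gel needs only picomoles of label. Under the lamp, the azide loses nitrogen and forms a short-lived intermediate. A bound probe can attach to the protein beside it, while a free one mostly reacts in solution and later runs near the dye front.

Once attached, the new fluorophore spends the remaining minutes under the same light, so could it bleach or detach? The total dose is about 5 J/cm², delivered at a mild 5.5 mW/cm². That gives each molecule roughly a few hundred excitations, whereas coumarins typically tolerate on the order of thousands or more. Some fading is possible, but erasing the band would require nearly complete loss, and comparable fading in the controls would preserve the contrast. There is no obvious photocleavable linker, and the covalent attachment should survive denaturation and electrophoresis.

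The procedure should work as written. Prepare each independent set from one lectin mix, keep the probes in dim light, and irradiate all three probe reactions together in equal volumes at the same distance. Run each set on one gel, and image it at a single unsaturated exposure before Coomassie staining. Expect a fluorescent band near 26 kDa, the subunit size, with the mannose probe, and little signal with the galactose or sugar-free probes. Fainter bands around 12–14 kDa can be the lectin's natural fragments. Ignore the dye front and normalise fluorescence to the matching Coomassie band. Consistently stronger mannose labelling at equal loading shows sugar-dependent labelling, and competition with excess methyl α-mannoside is an optional confirmation.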